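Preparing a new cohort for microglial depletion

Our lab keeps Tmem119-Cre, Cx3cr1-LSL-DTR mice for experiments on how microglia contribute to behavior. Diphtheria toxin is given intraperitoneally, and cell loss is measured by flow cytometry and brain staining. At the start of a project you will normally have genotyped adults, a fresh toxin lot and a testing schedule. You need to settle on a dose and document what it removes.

Most people first raise the dose until microglia disappear, then inspect blood, spleen and gut. That misses lung interstitial macrophages, which express both drivers and succumb at roughly tenfold lower doses.

1. Select tissues from body-wide expression of both genes, always including lung. Favor current expression, because lineage labeling overpredicts killing.
2. Inject 0, 50, about 150 or 500 ng once per mouse, and treat receptor-negative littermates too. The low doses reveal which cells respond first. The gap is approximate, so repeat this for each lot.
3. Sample brain and periphery together on days 1, 3 and 7 and on testing days. After a low dose, lung numbers drop within a day and rebound within a week, so late samples look normal.
4. Remove CD11c-high alveolar macrophages from the analysis before counting cells positive for CD11b, F4/80 and CD64. Pooling the two populations conceals interstitial loss.
5. Compare absolute counts. If microglia cannot be depleted alone, add a low-dose behavioral group with verified lung loss and intact microglia throughout, because a phenotype there points to another cause.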